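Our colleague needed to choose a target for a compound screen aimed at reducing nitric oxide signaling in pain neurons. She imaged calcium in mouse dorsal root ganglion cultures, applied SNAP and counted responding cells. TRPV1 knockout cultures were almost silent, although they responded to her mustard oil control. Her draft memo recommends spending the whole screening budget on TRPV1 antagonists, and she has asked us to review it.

Approving this memo could fund inhibitors that leave most responding neurons active. TRPV1 deletion can also disable TRPA1's slow SNAP response, which acute TRPV1 inhibition largely preserves. A strong mustard oil stimulus can conceal that deficit. Before choosing, she should compare her knockouts with wildtype cells acutely blocked at each channel, measuring amplitudes and counts. Recovery of slow responses after PKA and PLC sensitization, absent in double knockouts, would further implicate TRPA1. Her own check matters because support is narrow, reports conflict, and lidocaine and hemin show no comparable collapse.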